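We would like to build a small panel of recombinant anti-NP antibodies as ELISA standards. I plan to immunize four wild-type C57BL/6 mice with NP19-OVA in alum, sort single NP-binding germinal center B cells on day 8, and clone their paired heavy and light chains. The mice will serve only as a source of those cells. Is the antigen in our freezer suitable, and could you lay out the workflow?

Yes, it suits the job. NP19-OVA produces early germinal centers in which NP-specific cells all but shut out OVA-specific ones. That is a drawback when someone wants to measure a gene's effect on competition between the two. You only need NP binders to clone, so the imbalance works in your favor.

1. Mix the antigen 1:1 with alum and give 100 µg per mouse intraperitoneally under your approved animal protocol.
2. Collect spleens on day 8 and prepare single-cell suspensions. Keep them cold, and keep the animals separate so that you can trace each clone.
3. Block Fc receptors, then stain with a viability dye, antibodies to B220, Fas, GL7 and IgD, and NP-PE at 1:200. Include a sample without NP-PE to help place the gate.
4. Select live, single B220-positive cells that are Fas-positive, GL7-positive, IgD-low and NP-binding. Sort one per well into lysis buffer with RNase inhibitor, saving the index data and leaving some wells empty as contamination controls.
5. Spin and freeze the plates promptly. Reverse-transcribe the RNA and amplify the variable regions by nested PCR. Include lambda primers as well as kappa, because the C57BL/6 response to NP is rich in lambda 1 light chains.
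6. Sequence the products and retain productive pairs. Choose several lineages from different mice to avoid expressing near duplicates. Expect relatively few somatic mutations this early.
7. Clone the pairs into vectors carrying the constant regions your ELISA detects, then express and purify the antibodies.
8. Test each against NP on an unrelated carrier, such as NP-BSA, alongside plain BSA and OVA. Keep those that bind only the haptenated protein and give reproducible dilution curves.

Go ahead with the NP19-OVA you already have, and book the sorter for day 8.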